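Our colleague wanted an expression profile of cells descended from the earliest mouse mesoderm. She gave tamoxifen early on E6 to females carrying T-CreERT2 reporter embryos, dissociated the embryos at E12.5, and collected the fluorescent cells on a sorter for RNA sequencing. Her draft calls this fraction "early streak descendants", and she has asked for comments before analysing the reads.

Whether a cell becomes fluorescent depends on how much CreERT2 it made as well as when the drug arrived. T strengthens while tamoxifen is still active, so later mesoderm can be labelled about three times as completely as early mesoderm. This fraction therefore cannot be called early. Dosing a day before T onset would mainly reduce the yield. She should dose successive litters later and measure the fluorescent percentage in each dissected tissue, since early derivatives lose label first. To collect those cells directly, she needs a driver that later mesoderm lacks.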